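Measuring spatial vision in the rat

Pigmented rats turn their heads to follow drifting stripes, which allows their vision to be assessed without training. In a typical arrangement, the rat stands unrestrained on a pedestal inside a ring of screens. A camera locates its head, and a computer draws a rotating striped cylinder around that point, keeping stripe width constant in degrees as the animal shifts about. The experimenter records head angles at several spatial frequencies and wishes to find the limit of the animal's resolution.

The usual approach is to update the cylinder's position as promptly as camera noise permits, but this overlooks the fact that the animal sees each update. Moving the center makes one wall of stripes expand, and sudden expansion signals approach. A startled animal recoils, the cylinder chases it, and it recoils again. These bouts displace smooth following and may make vision seem worse than it is.

This behavior has been described only informally in mice, so its importance in rats must be checked on the apparatus itself. Set up the system as follows.

First, place the center at the average head position over roughly the last 0.7 seconds, about 20 frames at 30 Hz. Preload the buffer with the first valid reading. Keep stripe rotation and the head angles used for scoring out of this average. Speed-adaptive filters are unsuitable because they smooth least during a recoil, and a dead zone suppresses only small movements.

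Second, and most importantly, adjust the window with live rats. A model or recorded video can test the tracker but cannot take fright. Plot head and center positions together, and look for runs in which a shift precedes a jerk that causes another shift. Widen the window in small steps until these runs vanish. Hold it constant across groups, and look again whenever software, frame rate or latency changes.

Third, calculate what the delay costs. With the head a distance d from the center and screens at distance D, spatial frequency is wrong by up to about d/D. An offset of 15 mm at 300 mm gives 5%, which disappears when the rat rests.

Finally, measure the share of frames in which head velocity matches the stimulus. A tolerance of 9°/s around 12°/s is the mouse criterion and needs confirming for rats. Subtract the score from motionless gratings evaluated against the same velocity trace, fit a logistic to the high-frequency decline, and read acuity at half-maximum.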